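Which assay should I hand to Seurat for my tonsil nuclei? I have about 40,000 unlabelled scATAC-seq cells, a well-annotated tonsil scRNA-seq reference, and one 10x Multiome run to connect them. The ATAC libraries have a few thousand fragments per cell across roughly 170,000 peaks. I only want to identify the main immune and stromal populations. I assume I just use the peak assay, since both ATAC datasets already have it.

Start with gene activity instead. At that depth most peaks read zero in each cell, and pooling them by gene can reduce mislabelling, probably because the noise removed outweighs the enhancer detail lost. Run Signac's GeneActivity on both ATAC datasets, covering gene bodies plus 2 kb upstream, and normalize them alike. Keep the multiome as your bridge, build its ATAC reduction from the new assay, project your query into it, and transfer labels. Evidence across tissues is thin, so compare both inputs on held-out multiome cells labelled from their RNA.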